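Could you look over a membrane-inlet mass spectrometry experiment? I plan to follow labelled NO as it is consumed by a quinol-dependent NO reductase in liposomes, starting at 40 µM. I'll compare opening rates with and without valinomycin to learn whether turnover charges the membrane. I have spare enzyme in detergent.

First assay the spare enzyme with valinomycin, CCCP, solvent alone and no addition, at working doses. On limited evidence, valinomycin slows one such reductase in detergent, while CCCP doesn't. Both stimulate it similarly in liposomes, so masking there isn't established.

Opening rates at 40 µM understate that enzyme's stimulation, because high NO clearly inhibits it in liposomes only after uncoupling. Follow your own coupled and uncoupled runs to exhaustion and locate the peak rate. Divide uncoupled by coupled rate at that same low NO concentration, using an ionophore that left the detergent rate unchanged.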